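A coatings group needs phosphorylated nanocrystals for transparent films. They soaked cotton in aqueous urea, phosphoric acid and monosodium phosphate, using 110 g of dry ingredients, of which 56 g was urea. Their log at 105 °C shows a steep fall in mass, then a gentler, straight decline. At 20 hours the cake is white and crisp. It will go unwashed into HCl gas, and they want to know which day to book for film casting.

Book around two to three days of total oven time, ending when the mass nearly levels off. Each weighing sums water, urea, its labile products and nonvolatile solids. Water leaves first, so the straight decline represents urea still decomposing. Subtracting urea from the dry ingredients gives the approximate endpoint: 110 − 56 = 54 g, plus a little retained ammonia. Labile products disappear last, so continue past the straight stretch. Undercured cake, however white, blackens almost instantly and permanently in room-temperature HCl gas, ruining it for films. The tolerable residue is unknown, so expose a pinch before confirming the date.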